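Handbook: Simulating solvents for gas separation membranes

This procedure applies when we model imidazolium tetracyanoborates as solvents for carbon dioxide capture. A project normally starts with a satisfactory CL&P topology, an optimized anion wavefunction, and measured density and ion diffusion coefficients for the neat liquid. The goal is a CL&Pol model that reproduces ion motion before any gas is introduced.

1. Prepare two anion charge sets, CHELPG and atomic dipole moment corrected Hirshfeld (ADCH), obtaining the latter from Multiwfn. CHELPG can pass nonpolarizable tests yet make polarized tetracyanoborate aggregate and diffuse several times too slowly. ADCH is the preferred candidate, but its support comes from phosphonium salts, so our cations require the comparison.
2. Average equivalent atoms and make each set total −1. Explicit polarization removes the reason for charge scaling.
3. Write the charges into otherwise identical topologies, then add Drudes. This order makes each core–Drude pair sum to the intended value.
4. Reduce Lennard-Jones well depths between cations and anions only, and inspect the output coefficients. Weakening like-ion attraction as well can lower the density and accelerate diffusion by an order of magnitude.
5. Overlay each anion–anion radial distribution function on the nonpolarizable one. Growing close contacts reveal clustering.
6. Accept a model only if it matches both measured density and diffusion. Trends across cations can come out right even with faulty charges.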